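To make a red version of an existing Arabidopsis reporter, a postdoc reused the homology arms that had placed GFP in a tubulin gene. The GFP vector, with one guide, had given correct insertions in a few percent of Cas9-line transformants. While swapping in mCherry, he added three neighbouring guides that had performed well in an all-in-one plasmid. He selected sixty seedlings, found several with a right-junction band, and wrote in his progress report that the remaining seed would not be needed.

He should keep the seed, because he may not yet have a usable line. His original guide was already efficient. In that setting, extra cassettes, whether new guides or duplicates, may contribute no further cutting and can make precise knock-ins several times rarer. Junction bands tend to persist, since they show only that one end joined as intended. I recommend the following.

1. Genotype the candidates with a primer outside each homology arm. Accept only a correct full-length allele, and list that count apart from the junction count. This is the result on which the construct should be judged.
2. Rebuild the mCherry vector with just the original cassette, without a spare guide for safety. Stay with it if it delivers a few percent precise events.
3. Before preferring any of the neighbouring guides, measure its indels alone in around twenty transformants of this Cas9 line. Success in an all-in-one plasmid may not carry over.
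4. Set the screen at 3/p plants, using the precise rate for p, to have roughly a 95% chance of recovering at least one. A rate of 2.5% calls for 120, and a fivefold drop would raise that to 600. Sixty is too few to rely on in either case.
5. Return to multiple cassettes only if the single one targets poorly with this donor. Three identical cassettes or four different guides are then reasonable options, as is the second-ranked guide alone. Repeated U6 promoters do not appear to be a problem.
6. Transform the one-guide and four-guide vectors side by side. Examine whether indel frequency increased, and use Fisher's exact test on the precise counts, bearing in mind that small counts give shaky rankings.

The last step lets him test this advice at his own gene. It rests on very few loci, and reports from other laboratories point both ways.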